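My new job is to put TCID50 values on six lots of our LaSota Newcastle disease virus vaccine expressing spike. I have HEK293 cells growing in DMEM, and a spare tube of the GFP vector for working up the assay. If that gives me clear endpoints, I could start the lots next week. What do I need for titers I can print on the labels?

Normally I would validate with the reporter and carry the assay over, but that would hide a low reading here. The spike vector titrates lower on HEK293 in DMEM than on Vero in VP-SFM, while the GFP vector gives similar titers on both by day 7. Clear GFP endpoints would give me false confidence, so my assay has to be judged with the vaccine itself. I will get adherent Vero going in VP-SFM, titrate all six lots there, score on days 4 and 7, and print the Spearman–Kärber titers from those plates.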